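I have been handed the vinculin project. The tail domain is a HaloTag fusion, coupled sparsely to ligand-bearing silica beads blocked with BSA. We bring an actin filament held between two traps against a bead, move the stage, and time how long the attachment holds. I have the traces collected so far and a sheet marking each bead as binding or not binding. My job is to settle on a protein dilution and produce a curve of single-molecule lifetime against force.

I should require at least two separate loaded events before calling a bead active or using its lifetimes. The sheet cannot tell me that, so I need to reopen the traces. Despite the covalent chemistry, a bead can bind once and never again, probably because load pulls off a molecule that was merely adsorbed to the BSA. That would inflate my active fraction, and I might be timing the anchor's failure.

Would protein-free or tag-only beads warn me? No, because neither carries vinculin. I need beads made without HaloTag ligand, then blocked, incubated with the full fusion, washed and assayed identically. The rule has only qualitative support, so these will be my check. If they pass, I'll wash better or raise the cutoff.

Real molecules also need time to bind twice. Watching for six average waiting times, with filament contact verified, should miss under 2%.

I'll list single-event beads separately, keep them in the denominator, and dilute until about a tenth of beads are active. Lifetimes will come from repeat binders that always release in one step.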